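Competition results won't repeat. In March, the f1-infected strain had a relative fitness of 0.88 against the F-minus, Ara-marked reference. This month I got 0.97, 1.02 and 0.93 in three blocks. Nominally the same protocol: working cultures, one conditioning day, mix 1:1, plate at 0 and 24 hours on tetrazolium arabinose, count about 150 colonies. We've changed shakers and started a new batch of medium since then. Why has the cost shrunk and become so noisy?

The noise is probably just counting error. With 150 colonies per time point and 100-fold growth, sampling alone gives a standard deviation of about 0.05 in fitness, and yours is 0.045. The shift from 0.88 to 0.97 is only suggestive, especially if March had similarly few replicates.

If the cost has really shrunk, I would suspect the working cultures first. Passaged f1 infections can quickly evolve to be milder, or be overtaken by cells that have lost the phage or F. Restart both competitors from the frozen stocks used in March. Also test about 20 colonies from the current infected culture for phage production and compare supernatant titers. Nonproducers suggest loss, while uniformly low output suggests attenuation.

The shaker and medium come next, since aeration, temperature and nutrients affect both growth and phage output. Check the actual temperature and match the flask volume, speed and orbit.

To separate these, compete the frozen and working cultures side by side against freshly revived reference, with six replicates each and 500 to 1,000 colonies per time point over several plates. Include the uninfected F-positive parent to measure the cost of F and the marker. If only the frozen stock gives about 0.88, the culture changed. If both give 0.97, try the old shaker and medium, where available, before concluding that March was a low estimate.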